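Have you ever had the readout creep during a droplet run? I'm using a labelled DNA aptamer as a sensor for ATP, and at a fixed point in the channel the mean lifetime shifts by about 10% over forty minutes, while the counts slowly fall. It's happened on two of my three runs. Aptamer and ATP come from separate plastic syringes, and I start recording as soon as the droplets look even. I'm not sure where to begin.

I'd first suspect a drifting mixing ratio. Plastic syringes settle slowly, even after droplets look even, and less aptamer flow means fewer counts and more ATP. Use small gastight glass syringes, purge bubbles, check for leaks and wait for the counts to plateau.

To test this, run premixed aptamer and ATP from both syringes. If the creep disappears over a few runs, it was the ratio.

If it persists, suspect aptamer sticking to the syringe or tubing, making background more prominent. Add 0.01% Tween 20 and preflush with sample. Next come focus drift and warming, so refocus when the counts fall and warm the rig up for an hour. Bleaching is unlikely with fresh droplets.

Until it's cured, bracket samples with zero and saturating ATP references.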